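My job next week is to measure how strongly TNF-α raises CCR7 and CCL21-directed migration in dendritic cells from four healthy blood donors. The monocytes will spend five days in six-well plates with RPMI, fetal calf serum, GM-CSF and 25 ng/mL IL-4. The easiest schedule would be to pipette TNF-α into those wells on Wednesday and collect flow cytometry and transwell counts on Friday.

Wednesday needs an extra step. IL-4 left in the wells impairs TNF-α maturation, cutting surface CCR7 by at least half and reducing chemotaxis, so I would underestimate both responses. Even 1 ng/mL lowers the receptor, which makes washing a sensible precaution. Without IL-4, I can expect two to three times as much CCR7 on Friday.

I will harvest the immature cells, rinse them thoroughly in RPMI, and give them 48 hours in new RPMI with 10% fetal calf serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL, leaving IL-4 out.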